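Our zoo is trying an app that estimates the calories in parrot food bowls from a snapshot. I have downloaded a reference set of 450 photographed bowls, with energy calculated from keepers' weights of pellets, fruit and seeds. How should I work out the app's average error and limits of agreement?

Vet the keepers' figures before running the app. Two or three bowls listing 900 g of seeds instead of 9 g could inflate your average error and dominate the limits.

Look for totals no bowl could hold, ingredients far beyond their normal amounts, and weights that fail to add up. Check those against the pictures. Where independent evidence establishes the true weight, fix it and recalculate calories. Omit unfixable records, but keep bowls that really were heaped. Then present both statistics using the downloaded values and your corrected values, saying how many bowls you fixed or omitted.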